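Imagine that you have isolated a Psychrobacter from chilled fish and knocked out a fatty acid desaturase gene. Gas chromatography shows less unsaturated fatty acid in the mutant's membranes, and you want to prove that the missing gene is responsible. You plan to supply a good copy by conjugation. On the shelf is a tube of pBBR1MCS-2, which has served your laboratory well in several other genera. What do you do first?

First, find a plasmid that your mutant can copy. A broad host range is no guarantee, and pBBR1MCS-2 can fail to replicate in Psychrobacter. Better mating cannot cure that, whereas adding a replication module from a native Psychrobacter plasmid can. So start with a shuttle carrying such a module. Laboratories have had differing outcomes, including success with plain pBBR1, so try both vectors empty in your own mutant. Recover intact plasmid, and check that resistance persists through unselected growth as long as your experiment. Only then clone the desaturase gene.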